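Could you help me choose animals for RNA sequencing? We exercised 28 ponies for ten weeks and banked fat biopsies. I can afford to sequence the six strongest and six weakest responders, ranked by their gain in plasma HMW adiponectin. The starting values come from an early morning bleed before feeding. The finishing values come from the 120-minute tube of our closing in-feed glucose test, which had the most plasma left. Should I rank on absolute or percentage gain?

Remeasure the finishing values in plasma drawn before the glucose meal, and only then rank the ponies. That meal typically pushes HMW adiponectin up by a fifth to a half in two hours. Some animals rise sharply and others not at all, so on either scale you could be sequencing ponies selected for their reaction to dextrose.

1. Retrieve the closing test's zero-minute tubes, and confirm that both visits had matching feed restrictions, with no hay or concentrates for at least three hours.
2. Assay these alongside the starting plasma, if any remains.
3. Calculate each gain as the final pre-meal value minus the initial pre-meal value. Prefer this absolute gain if some starting values are very low, since those make percentages unstable.
4. Choose your twelve from the new ranking.

A blanket discount cannot rescue the current figures. Mares and lighter animals tend to rise more, so your sequencing groups could end up differing by sex and size. If the tubes are gone, rebleed before feeding while the ponies are still in training. Otherwise, these data cannot identify exercise responders.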